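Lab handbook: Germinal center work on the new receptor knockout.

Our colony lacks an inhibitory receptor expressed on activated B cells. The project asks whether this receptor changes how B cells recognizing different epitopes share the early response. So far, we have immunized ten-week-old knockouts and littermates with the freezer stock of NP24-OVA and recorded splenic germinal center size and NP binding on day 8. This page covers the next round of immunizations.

An NP-binding percentage arises from a contest between cells recognizing the hapten and cells recognizing its carrier. Adding haptens raises avidity for the first group. With our stock, expect carrier binders to be nearly absent, so even a receptor that strongly limits dominance could appear irrelevant. Reserve that stock for NP response size and affinity maturation.

1. Prepare lighter conjugates to let OVA binders compete. Add 100 mM NP-OSu in DMSO to 10 mg/mL OVA in carbonate buffer, pH 8, at approximately 1:1, 5:1 and 10:1 molar ratios. Leave overnight at room temperature, remove solids and dialyze against PBS.
2. Estimate substitution from (A430/4230)/(A280/30590), because input ratios do not fix the product. About 3 should favor OVA, and about 9 should favor NP.
3. Never skip the wild-type pilot, since absorbance cannot tell you which population will win. Inject 100 µg intraperitoneally, mixed 1:1 with alum. On day 8, select two preparations with opposite winners and clearly visible losers.
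4. Immunize both genotypes with each preparation, so dominance can be separated from antigen identity.
5. Assemble fresh tetramers to detect the carrier response. Incubate OVA bearing about one biotin with streptavidin-PE, 4.1:1 molar, on ice for two hours. Stain apart from NP-PE because the fluorophore is shared, and gate live B220+ Fas+ GL7+ splenocytes.
6. Compare per-mouse ratios of the usual winner to the usual loser. List both frequencies, their sum and total germinal center size, since composition can change independently of size.
7. Look for reversal. Losing a restraint should benefit OVA binders at low loading and NP binders at intermediate loading.
8. Check naive precursor frequencies, serum IgG1 against each target and OVA epitope accessibility by ELISA to address other explanations.
9. Test intrinsic action by deleting the receptor only in B cells. Mixed chimeras measure competition between genotypes and can miss this phenotype.

The design rests on one gene at one early time, with only partial support for a B cell-intrinsic effect. Competition before entry, sequence diversity and later selection need separate experiments.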